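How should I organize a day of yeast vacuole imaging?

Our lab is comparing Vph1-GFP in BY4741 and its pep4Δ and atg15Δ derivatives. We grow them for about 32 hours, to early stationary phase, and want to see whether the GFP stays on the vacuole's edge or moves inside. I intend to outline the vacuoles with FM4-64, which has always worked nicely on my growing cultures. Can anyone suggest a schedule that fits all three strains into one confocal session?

Best answer: Work out a separate chase for each strain before that session, starting from about 3 hours. Half an hour does the job in your growing cultures, but delivery is far slower by early stationary phase. Your deletions are the slowest, and many of their cells will still have red surfaces and dots at 3 hours. Treating those as vacuolar membrane would spoil your edge-versus-inside calls.

For the practice run, give 2 µM dye for 5 minutes, wash, and hold at 30 °C. Use each culture's own cleared spent medium throughout, since fresh medium can inhibit the protein internalization you are studying. At 3, 4 and 5 hours, tally clear rims and leftover surface or punctate staining. Pick the first time that dependably matches transmitted light.

On the day, count backwards from your booking so that everything is imaged equally old, and add wild type at the longest chase.

These times are rough, and extra hours may not clean up the mutants. If so, use transmitted light and report the proportion incompletely stained. Vph1-GFP cannot substitute as the outline, because it may itself move inside.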